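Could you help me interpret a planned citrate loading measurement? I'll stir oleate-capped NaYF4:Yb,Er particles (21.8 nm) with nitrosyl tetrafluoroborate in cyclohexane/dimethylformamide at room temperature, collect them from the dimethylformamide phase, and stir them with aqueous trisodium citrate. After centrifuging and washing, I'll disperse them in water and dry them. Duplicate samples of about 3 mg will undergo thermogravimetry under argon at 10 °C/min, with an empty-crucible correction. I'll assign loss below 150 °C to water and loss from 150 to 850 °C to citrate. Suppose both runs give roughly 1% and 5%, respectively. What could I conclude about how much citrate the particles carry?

You could conclude that the particles carry roughly 5% citrate by mass, or about 0.3 mmol per gram, which is around one layer on the surface.

Taking the density as about 4.2 g/cm³, 21.8 nm spheres have roughly 65 m² of surface per gram. Your loading then works out at two to three citrates per square nanometre, or roughly 4,000 per particle, which is reasonable for a densely coated surface. The loss from a 3 mg sample is 150 µg, comfortably measurable with your crucible correction.

Leftover oleate or dimethylformamide would also be lost on heating, so it is worth estimating how much could remain. A full oleate coat on particles this size is roughly 10% of their mass, so about a quarter of it would have to survive to explain even half your signal. Nitrosyl tetrafluoroborate strips oleate efficiently, and transfer into dimethylformamide followed by dispersal in water indicates that it has worked. If a few percent of the original coat remained, it would contribute only a few tenths of a percentage point. Dimethylformamide binds weakly and mixes freely with water, so citrate, with its three carboxylates, displaces it and the washes carry it away. Any free solvent that survived drying would largely leave below 150 °C.

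Neither is likely to change the result at this precision. Report approximately 5 wt% citrate by thermogravimetry, with about 1 wt% water.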